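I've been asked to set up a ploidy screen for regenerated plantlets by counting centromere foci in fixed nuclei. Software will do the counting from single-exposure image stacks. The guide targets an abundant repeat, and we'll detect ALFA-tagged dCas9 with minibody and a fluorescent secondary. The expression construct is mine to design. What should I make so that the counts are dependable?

A count depends on each spot clearing a threshold, and my main control over that is the number of binding sites on the probe. Multiplying sites helps over a limited range. Too few leave signal unclaimed, and too many may interfere with the probe itself.

If I keep the ALFA arrays short out of caution, the smallest centromeres could drop below threshold, and I would underestimate ploidy. If I load dCas9 heavily, dimmer foci on a brighter background could be missed as well. Neither error would be obvious in a table of counts.

For this two-layer stain, signal grows nearly in step with tag number from three to twelve. Six at each terminus give roughly twice what three at each do. Twelve at each give weaker labelling and more background, possibly through damage to dCas9 function, and short linkers buy nothing measurable. So I'll build six plus six. Brightness alone doesn't guarantee correct counts, so I'll titrate the antibodies against a no-guide slide and set the threshold on plants of known ploidy before screening.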